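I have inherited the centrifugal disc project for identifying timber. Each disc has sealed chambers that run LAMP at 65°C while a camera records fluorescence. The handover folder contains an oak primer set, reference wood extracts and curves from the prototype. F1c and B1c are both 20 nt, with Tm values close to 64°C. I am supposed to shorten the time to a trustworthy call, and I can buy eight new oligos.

Eight oligos give me four FIP/BIP pairs. I could spend them on slight shifts around the present design, but that would leave the most promising lengths unexplored. On a disc, just as in a tube, F1c and B1c make stems by folding onto their own strand. A Tm calculated for two separate strands probably undersells them. Stems of 12-17 nt are often quicker or quieter, perhaps also because shorter primers have fewer ways to misfold or stick together.

So my main decision is to take bases off the 5′ ends of both stems at once. Shortening just one may leave more background, although little evidence addresses that. F2, B2, the outer primers and the loop primers will stay fixed.

I will calculate nearest-neighbor Tm for each stem by itself, remembering that calculators disagree by several degrees. My targets are 17 nt near 57°C, 15-16 nt near 52°C, 14 nt near 47°C and 12 nt near 40°C, with extra bases if the sequence is AT-rich. The last looks very low, but some sets only become clean around there. I will stop short of 10 nt, where I would expect to lose speed. Before ordering, I will examine the whole FIP and BIP closely for dimers.

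Every pair gets replicate positive and no-template chambers for 90 minutes, since I cannot predict one length from its neighbors. Its worst blank determines its class: minimal signal, weak endpoint signal, amplification after 45 minutes, or amplification before 45 minutes. I want the fastest member of the best class, even if a slightly longer pair beats it on time. If nothing is clean, I will pick another locus.

These targets come from a narrow base, and our enzyme mix could shift the optimum. I will therefore finish with about 20 negatives and a dilution series in wood extract, on the disc itself, to see whether sensitivity holds.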